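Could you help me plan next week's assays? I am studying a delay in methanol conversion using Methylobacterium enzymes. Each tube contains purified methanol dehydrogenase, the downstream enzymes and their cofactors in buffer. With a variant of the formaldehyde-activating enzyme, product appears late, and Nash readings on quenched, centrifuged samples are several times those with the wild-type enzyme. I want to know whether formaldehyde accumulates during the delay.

Your supernatant assay is the right measurement. Such readings become ambiguous with intact cells, which can shed a great deal of formaldehyde while keeping a normal concentration inside. Your enzymes are purified and share one solution, so the liquid you sample is the liquid they experience.

Set up variant and wild-type reactions in triplicate with equal enzyme concentrations and the same cofactor stocks. Include one control without methanol and another without methanol dehydrogenase. Withdraw aliquots at the start, several times during the delay, and after product begins to appear. Quench and spin them identically, then run the Nash assay and read at 412 nm. Prepare fresh standards in the same quenched mixture, since its components may affect color or recovery, and correct for dilution.

Plot formaldehyde and product against time. If the variant's excess persists after blank correction, you can report that formaldehyde accumulates in that reaction. To test whether the variant limits its removal, add more of that enzyme and see whether both the peak and the delay shrink.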